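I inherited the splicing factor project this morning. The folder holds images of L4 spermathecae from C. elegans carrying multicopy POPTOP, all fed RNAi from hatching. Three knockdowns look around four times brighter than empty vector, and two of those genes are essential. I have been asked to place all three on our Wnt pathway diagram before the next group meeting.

The natural first move is to draw all three as inhibitors, since removing them adds light. But that logic would make LIT-1 an inhibitor too. It activates signaling by promoting POP-1 export, yet its loss doubles or triples POPTOP here, where brightness can follow nuclear POP-1.

That link is only correlative, and labs disagree, so I'll check our strain with sys-1 RNAi and a temperature-sensitive lit-1 mutant warmed for the last day. After subtracting background and dividing by matched controls, I expect dimming and brightening, respectively. Adding a pop-1 fragment to each candidate's vector should erase the increase, but that establishes only dependence.

The diagram really depends on two other measurements. I need spermathecal images of GFP::POP-1 and LIT-1::GFP, and I need seam counts. For those counts I'll feed mothers, diluting RNAi for the essential genes, because starting at hatching can miss the defect.

Excess nuclear POP-1 with fewer than 16 seam cells per side would suggest a factor that restrains POP-1 and may help signaling. Anything uncorroborated stays off the diagram.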